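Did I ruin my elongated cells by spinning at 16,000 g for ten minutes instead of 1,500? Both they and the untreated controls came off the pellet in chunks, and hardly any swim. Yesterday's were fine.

You have probably spoiled them for today's motility experiment, though most may still be alive. Since the controls suffered too, the spin is a much likelier cause than the elongation treatment. That force packs a tight pellet, and the pipetting or vortexing needed to break it up shears off flagella.

I'd start a fresh culture now, then do the following:

1. Look at any unspun culture you have left. If it swims, the problem arose during harvesting. If it doesn't, check the medium, temperature and growth stage.
2. Dilute some swimming, unspun cells into today's resuspension buffer. If they stop or clump, remake the buffer, since that is the other thing both samples shared.
3. Dilute a little of the spun material into fresh, aerated medium. Swimming that returns within minutes points to oxygen or energy shortage, and those cells may still be usable.
4. If they stay still, shake them gently at their growth temperature for 30 to 60 minutes and look again. Gradual recovery fits flagellar regrowth.

I wouldn't take quantitative data from cells that needed that longer recovery, because their lengths will have changed. They will keep elongating if the treatment is present and may divide if it has been removed.

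For the repeat, go back to 1,500 g for five to ten minutes at room temperature, checking that the display shows g rather than rpm. Remove the supernatant promptly, loosen the pellet in the last drop by gentle flicking, and resuspend with a wide-bore tip. Check a drop before and after each spin so you catch any loss of motility straight away.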